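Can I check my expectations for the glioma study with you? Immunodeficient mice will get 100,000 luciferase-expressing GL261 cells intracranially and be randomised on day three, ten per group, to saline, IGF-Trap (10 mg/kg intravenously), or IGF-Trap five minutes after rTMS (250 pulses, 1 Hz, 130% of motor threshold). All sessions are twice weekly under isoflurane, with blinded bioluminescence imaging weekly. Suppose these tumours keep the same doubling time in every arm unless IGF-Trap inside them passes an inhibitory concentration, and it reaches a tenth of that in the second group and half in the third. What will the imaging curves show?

What stands out is that rTMS raises tumour drug levels fivefold, yet still gets only halfway to the inhibitory concentration. You've assumed a threshold, so neither a tenth nor a half produces any slowing.

Could the stimulation slow growth by itself, given that only the third group gets it? It would have to lengthen the doubling time independently of IGF-Trap, which your premise excludes. Nor would I expect much from 250 pulses at 1 Hz, about four minutes twice a week, against a fast-growing GL261 tumour. Isoflurane is shared by all the arms, so that won't separate them either.

That leaves randomised groups with similar starting burdens and the same doubling time. I'd expect bioluminescence to climb roughly exponentially in all three, giving the same slope on a log plot. Individual mice will scatter, perhaps severalfold, but the three group curves should overlap within that noise, with no slowing from IGF-Trap alone or with rTMS despite the improved delivery.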